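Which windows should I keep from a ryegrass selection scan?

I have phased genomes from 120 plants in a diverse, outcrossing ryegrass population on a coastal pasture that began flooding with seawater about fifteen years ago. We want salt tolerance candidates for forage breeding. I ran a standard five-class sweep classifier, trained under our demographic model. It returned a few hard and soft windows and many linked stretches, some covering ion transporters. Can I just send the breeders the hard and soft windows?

Best answer: Hold on to those linked stretches until you have retrained. Fifteen years may be too short for tolerance alleles to fix, and your model knows only fixed sweeps. You might hope that unfinished hard sweeps would land in the soft bin, but few do. Most get called linked, even with the causal site dead center.

The change that counts is going to nine classes. Add partial hard and partial soft sweeps, each with its own linked class, and draw their final frequencies uniformly from 0.20 to 0.99. Let soft sweeps start at up to 0.20. Run around 2,000 replicates per class with 11 subwindows, moving the selected site to a random flank for linked examples. Apply your masks and mispolarization rate, and add iHS and SAFE summaries to your normalized statistics.

You should get most partial hard sweeps back without sacrificing much, though expect to misclassify about half of partial soft ones. That guidance comes from mosquito simulations, and experience elsewhere is mixed, so test both models on fresh ryegrass simulations, class by class.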